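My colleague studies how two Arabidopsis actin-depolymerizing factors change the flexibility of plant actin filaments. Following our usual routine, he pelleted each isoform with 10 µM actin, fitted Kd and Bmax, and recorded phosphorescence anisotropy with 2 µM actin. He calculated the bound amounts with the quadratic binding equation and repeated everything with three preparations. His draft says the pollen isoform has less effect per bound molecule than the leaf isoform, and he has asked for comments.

The claim is premature because binding was never measured at 2 µM actin. The quadratic equation properly handles depletion, but it still assumes that constants fitted at 10 µM apply after dilution. They may do so for one isoform and not the other. If the pollen protein binds half as much as calculated, its effect per molecule is twice what he thinks, and all three preparations would share the error.

He should pellet both isoforms with 2 µM actin in five times the volume, reproducing the optical samples' labeling, buffer, temperature and complete dose range. The molar ratio of isoform to actin in each pellet, after subtracting actin-free blanks, gives occupancy v.

He can then replot angular amplitude against v and fit θ = θsat − (θsat − θ0)(1 − v)^n. The maximal change from bare actin, θsat − θ0, should be reported apart from n, the approximate number of protomers affected.

The evidence behind this concern is narrow and comes from other proteins, so his conclusion may survive. Laying the calculated curves over the new measurements will settle that for each isoform.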